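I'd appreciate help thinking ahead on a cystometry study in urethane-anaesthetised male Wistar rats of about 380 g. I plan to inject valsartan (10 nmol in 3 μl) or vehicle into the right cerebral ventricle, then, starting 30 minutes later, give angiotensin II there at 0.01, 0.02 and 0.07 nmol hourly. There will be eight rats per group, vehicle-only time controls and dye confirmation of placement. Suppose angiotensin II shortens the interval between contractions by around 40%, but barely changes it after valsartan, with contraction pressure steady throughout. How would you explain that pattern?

At a fixed filling rate, the interval between contractions mainly reflects the volume needed to trigger voiding. Anaesthetic drift or bladder irritation could shorten it too, but would also appear in the vehicle time controls.

Valsartan could escape into the blood and block receptors in the bladder or elsewhere. However, 10 nmol is about 4.4 μg, or 11 μg/kg, roughly a hundredth or less of usual systemic doses in rats. After gradual escape, dilution and extensive plasma protein binding, near-complete peripheral blockade lasting hours is unlikely, whereas the initial ventricular concentration would be roughly tens of micromolar. A purely peripheral explanation also needs a peripheral source of stimulation, and at most 70 pmol of angiotensin II leaking slowly into blood would be rapidly degraded. Without a central action, little change in interval would therefore be expected in either group.

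The likeliest explanation is that angiotensin II activates AT1 receptors in the brain to facilitate the micturition reflex, triggering voiding at roughly 40% less infused volume, and that valsartan blocks those receptors. Steady contraction pressure fits a change in when the reflex fires, with little change in contraction strength. The pattern does not identify the nucleus or downstream pathway involved, or establish that endogenous angiotensin II controls normal voiding.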